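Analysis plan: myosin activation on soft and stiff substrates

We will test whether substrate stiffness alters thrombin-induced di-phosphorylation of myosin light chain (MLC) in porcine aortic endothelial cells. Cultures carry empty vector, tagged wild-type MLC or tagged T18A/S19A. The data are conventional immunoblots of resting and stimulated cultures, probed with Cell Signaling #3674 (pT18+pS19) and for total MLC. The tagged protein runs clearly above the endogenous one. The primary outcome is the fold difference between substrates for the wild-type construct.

A #3674 band reports di-phosphorylation as long as the sample lacks a singly phosphorylated form that the antibody also binds. The known exception on blots is the S19A single mutant, which is detected when it carries phosphate on T18. Our design contains no such construct. The double mutant has lost T18 as well, and singly phosphorylated wild type mostly carries pS19, which this antibody does not detect. We will therefore interpret the bands conventionally.

1. We will measure background-corrected densities of the tagged bands on unsaturated images, confirming their identity against the empty-vector lanes.
2. For each sample, relative di-phosphorylation will equal tagged #3674 density divided by tagged total-MLC density. Endogenous MLC will not serve as the denominator, because overexpression can suppress it.
3. Tagged T18A/S19A will be the negative control, and should appear only on the total-MLC blot.
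4. Within each independent experiment, we will divide the stimulated wild-type value on stiff substrate by that on soft substrate. We will report the geometric mean of these ratios with its 95% confidence interval.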